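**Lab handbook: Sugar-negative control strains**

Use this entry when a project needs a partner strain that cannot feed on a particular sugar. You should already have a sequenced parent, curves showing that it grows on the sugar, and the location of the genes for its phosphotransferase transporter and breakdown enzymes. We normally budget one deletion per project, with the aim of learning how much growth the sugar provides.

1. Search the genome for substitutes at each step. Transporters overlap in specificity, so removing one may leave feeding intact.
2. Delete, in frame, the first pathway-specific enzyme without a likely substitute, because this also blocks sugar arriving through other transporters.
3. Incubate washed cells for 72 hours on the sugar alone, including parent and no-carbon controls, because annotation cannot prove a block.
4. Compare the mutant's growth in broth with and without sugar, since trapped sugar phosphate may inhibit it. Report any inhibition separately so that nobody mistakes it for lost nutrition.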